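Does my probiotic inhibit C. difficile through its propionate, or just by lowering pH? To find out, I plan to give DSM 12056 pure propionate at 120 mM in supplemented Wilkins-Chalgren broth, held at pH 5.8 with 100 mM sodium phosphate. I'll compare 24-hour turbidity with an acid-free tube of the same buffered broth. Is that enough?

The usual move is to trust a healthy buffer-only tube and credit propionate with the rest. That overstates its effect here: propionate alone removes over half the growth, but otherwise harmless 100 mM phosphate makes inhibition nearly complete, for reasons still unresolved.

Run tubes with and without propionate at 0, 10, 50 and 100 mM phosphate, comparing within each level and measuring starting and final pH. Use the weakest buffer that demonstrably holds pH within about 0.2–0.3 units without deepening inhibition. If none does, change buffers.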